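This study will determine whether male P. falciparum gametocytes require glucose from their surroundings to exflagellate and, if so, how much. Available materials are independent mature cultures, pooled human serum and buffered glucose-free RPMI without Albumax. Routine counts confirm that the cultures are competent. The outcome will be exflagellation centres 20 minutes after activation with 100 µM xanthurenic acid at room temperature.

The primary comparison will be 0 versus 2 g/L added glucose, provisionally with 0.1% serum in three brief 37°C washes and during activation. Serum-free samples cannot anchor this comparison because their counts fluctuate even with plentiful glucose. Customary 10% serum is also unsuitable because its own glucose saturates the response.

Background will be estimated as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium left by each of n washes. The serum term should be about 5 µM, and the total must lie far below the expected half-maximal concentration of roughly 100 µM.

Because these starting values derive from a single strain, we will first titrate serum from 10% through 0.1% to zero in at least three independent cultures. An acceptable level must consistently match a same-culture reference containing glucose and 10% serum when glucose is supplied, and give no centres otherwise. Rounding will not be scored.

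With serum fixed, reference-normalised counts across 0 to 0.1 g/L glucose will be fitted with a four-parameter curve.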